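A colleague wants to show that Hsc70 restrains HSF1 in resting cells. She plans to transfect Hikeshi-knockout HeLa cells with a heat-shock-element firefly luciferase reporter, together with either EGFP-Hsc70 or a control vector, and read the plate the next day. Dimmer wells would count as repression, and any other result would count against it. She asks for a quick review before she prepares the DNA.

Overexpressing a suspected repressor is the standard test, but it assumes that the protein can reach the place where it acts. Hsc70 must enter the nucleus to suppress this reporter, and these cells lack its import carrier. Plain EGFP-Hsc70 actually makes them brighter, so her rule would lead her to reject repression without having tested it. The added light might come from stabilized luciferase, which is an HSP70 client, or from a true gain in HSF1-driven transcription.

The essential change is to give the fusion a nuclear localization signal (NLS). That version lowers the signal strongly, and more so as the dose increases. She should titrate it beside untargeted and export-tagged versions, which serve as compartment controls, keeping reporter and total DNA constant. The next-day reading can stay.

She also needs parallel wells for qPCR of HSPA1A and DNAJB1, since chaperone supply can alter luciferase activity without altering transcription. I would approve the plan with NLS-Hsc70 as the test construct, and have her claim repression only if light and transcripts both decline.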